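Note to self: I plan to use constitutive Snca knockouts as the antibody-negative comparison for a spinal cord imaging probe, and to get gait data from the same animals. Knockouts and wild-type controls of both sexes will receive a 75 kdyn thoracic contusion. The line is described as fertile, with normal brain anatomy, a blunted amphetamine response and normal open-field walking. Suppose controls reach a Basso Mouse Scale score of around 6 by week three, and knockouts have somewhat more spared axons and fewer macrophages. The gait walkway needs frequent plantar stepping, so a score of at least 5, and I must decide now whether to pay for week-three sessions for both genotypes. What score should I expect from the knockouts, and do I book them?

The walkway threshold is only one point below the expected control score, so even a modest knockout deficit would make the sessions unusable. The question is whether anything about this line could outweigh its better histology.

More spared axons and fewer macrophages would ordinarily suggest equal or better stepping. However, the advantage is modest, and an axon count says little about how well the surviving terminals release transmitter. Normal open-field walking is also limited reassurance, because an intact cord has plenty of reserve. Fertility and normal brain anatomy argue against general frailty or malformation. Sex and impact variation should add scatter without favouring either genotype, provided the groups are balanced.

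The blunted amphetamine response is harder to dismiss. Alpha-synuclein helps regulate presynaptic vesicle pools, and this phenotype suggests that dopamine signalling falls short when challenged. After a thoracic contusion, the lumbar stepping circuits depend on a small remnant of descending input, including the monoamines that keep them excitable. A release defect that is invisible before injury could become limiting afterwards, and the additional spared axons would carry that same defect.

Against this, the amphetamine response mainly reflects forebrain dopamine, serotonin may matter more in the cord, and other synucleins could compensate. The spinal deficit is therefore my inference. Still, compensation is evidently incomplete, and the protein is missing throughout the nervous system. Consistent weight-supported plantar stepping is just the kind of function I would expect to suffer when that drive weakens. None of this compromises the animals as antibody-negative tissue.

I expect the knockouts to score about 4 at week three, plausibly 3 to 5, with too few stepping frequently to give a representative gait sample. I will book the controls only and use open-field scores for the genotype comparison. My one check is blinded scoring at day fourteen, adding knockout sessions late only if most have already reached 5. I am moderately confident, at roughly two chances in three, that the knockouts will fall short.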